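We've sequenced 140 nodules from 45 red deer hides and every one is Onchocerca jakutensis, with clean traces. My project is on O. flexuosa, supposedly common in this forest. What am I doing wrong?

My best bet is that your O. flexuosa stayed on the carcasses. At skinning, O. jakutensis nodules come away with the hide, while O. flexuosa tends to remain in the fascia of the back muscles, so hides alone can miss it even where it's common. Arrange access before trimming and search ten carcasses from shoulder blades to sacrum, plus the flanks and thighs, taking small, flat and hard nodules too. The split may vary with skinning technique, so palpate the matching hides and record each nodule's surface and body region.

If the carcasses yield none either, did other nodules fail to amplify? Degenerate worms or primer mismatches could hide O. flexuosa among the failures while leaving the successes perfectly clean. Retry them using worm tissue dissected from the capsule and a second marker, such as 12S or cox1, with a confirmed O. flexuosa control.

Next, rule out misidentification and carryover. Compare your sequences with published, morphologically identified references for both species instead of trusting the top BLAST hit. If all 140 are identical at a variable marker, re-extract a few with fresh reagents and blanks, since contamination also gives clean traces.

The quickest overall test is to have a dozen nodules from the carcass back fascia identified morphologically, ideally from males, and sequence those same worms. Disagreement points to the lab work or references. If both say O. jakutensis and further carcasses agree, O. flexuosa may really be scarce here, so check how the original records were identified and try a forest with recent confirmed finds.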